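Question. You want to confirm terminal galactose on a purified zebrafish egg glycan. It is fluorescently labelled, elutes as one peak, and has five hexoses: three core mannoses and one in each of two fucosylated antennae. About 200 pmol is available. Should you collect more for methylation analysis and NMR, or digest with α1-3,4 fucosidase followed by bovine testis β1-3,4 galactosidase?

Model answer. Digestion relies on one signature, and a variant lacking that signature can be declared absent. Some peptide β-sheets, for instance, lack their usual X-ray peak, possibly because they pack obliquely.

The corresponding variant in zebrafish is the Galβ1-4Gal cap, which resists both enzymes and leaves a galactose-bearing peak unmoved. However, a capped antenna needs two hexoses. These antennae have one each, so neither can be capped.

Choose digestion, with the usual inactive-enzyme controls. Apply fucosidase first, because the fucose of ordinary Lewis x hinders removal of its galactose, and then add galactosidase. For two Lewis x antennae, expect two losses of 146 Da followed by two of 162 Da. That would confirm terminal β-galactose without collecting more eggs.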